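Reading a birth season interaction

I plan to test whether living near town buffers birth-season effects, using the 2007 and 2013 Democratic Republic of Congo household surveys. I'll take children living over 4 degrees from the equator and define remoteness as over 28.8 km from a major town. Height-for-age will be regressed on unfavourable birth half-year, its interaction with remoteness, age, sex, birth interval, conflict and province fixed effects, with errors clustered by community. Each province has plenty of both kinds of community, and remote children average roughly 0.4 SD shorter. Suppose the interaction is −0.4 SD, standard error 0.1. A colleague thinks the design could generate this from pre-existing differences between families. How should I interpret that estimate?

You should not read it as evidence of buffering. Your colleague is right, because the model as described includes the interaction but omits remoteness itself.

Without that term, remote and near-town children born in the favourable half-year are forced to share a baseline. The interaction then measures the remote versus near-town gap among children born in the unfavourable half, which includes any year-round disadvantage of remote families. Province fixed effects cannot absorb this, since each province contains both kinds of community. Remote children are already roughly 0.4 SD shorter, so you would expect an interaction near −0.4 even if birth season did nothing. The small standard error only shows that this gap is precisely estimated.

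Add remoteness as a main effect, or use community fixed effects, which absorb it. The interaction will then compare the seasonal gap in remote communities with the seasonal gap near towns. I would expect it to shrink towards zero, and only what remains would count as evidence that living near town buffers birth season.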